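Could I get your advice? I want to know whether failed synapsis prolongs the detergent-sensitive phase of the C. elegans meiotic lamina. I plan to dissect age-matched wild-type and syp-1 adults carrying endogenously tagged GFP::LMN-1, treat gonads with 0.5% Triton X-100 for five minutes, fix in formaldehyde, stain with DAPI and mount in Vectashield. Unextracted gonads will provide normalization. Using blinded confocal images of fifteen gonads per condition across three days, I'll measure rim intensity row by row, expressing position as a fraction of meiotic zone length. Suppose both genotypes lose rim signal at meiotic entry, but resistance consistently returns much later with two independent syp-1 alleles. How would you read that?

Your reading depends on whether retained GFP means the same thing in both genotypes. The mutant could simply have less lamin, or its clustered chromosomes could distort the rim, but normalizing to unextracted gonads of the same genotype and position largely accounts for both. The tag might weaken the lamina, and sharing it does not exclude an interaction with syp-1. Still, tagged wild-type nuclei lose and regain resistance, so the fusion evidently can report the transition.

Unequal detergent access would not be corrected by the unextracted controls. However, generally leakier mutant gonads should lose more signal throughout, including in premeiotic nuclei. A shared onset followed by recovery at a different position fits that explanation poorly. Agreement between two independent alleles also makes a background mutation unlikely.

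The position axis needs more thought. A shorter meiotic zone in the mutant would put the same recovery row at a larger fraction of its length. That could explain a small shift, but a large one would require a conspicuous length difference, which your row counts would already show. The extra apoptosis in syp-1 mainly affects late pachytene and is unlikely to create a long, continuous stretch of extractable nuclei before it. Nuclei may also travel at different speeds in the two genotypes, so distance cannot be converted directly into hours.

I would go ahead as planned and read the result as good evidence that failed synapsis extends the detergent-sensitive state over more of meiotic prophase. I am fairly confident of that interpretation. It fits the prolonged early prophase signalling expected in syp-1, although it does not distinguish a response to unsynapsed chromosomes from a response to the resulting lack of crossover intermediates, or imply that SYP-1 acts directly on the lamina.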